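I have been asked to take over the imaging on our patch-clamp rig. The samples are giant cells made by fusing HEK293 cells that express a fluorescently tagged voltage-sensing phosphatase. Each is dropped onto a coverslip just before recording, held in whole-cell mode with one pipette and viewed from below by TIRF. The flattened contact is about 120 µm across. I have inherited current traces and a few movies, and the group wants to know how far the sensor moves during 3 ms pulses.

First I need to lift that bottom membrane onto a water-filled polymer layer that conducts, while keeping it inside the roughly 100 nm evanescent field. Pipette series-resistance compensation cannot fix a resistance lying under just one part of the cell.

Local charging takes about ρCa²/(6h). With resistivity 0.8 Ω·m, capacitance 0.01 F/m², radius 60 µm and a 5 nm gap, I get around 1 ms, and folds would lengthen that. Much of my pulse would be spent below its intended amplitude.

My instinct is to block with BSA, but a less sticky surface a few nanometres thick leaves little room for saline. I will use polyethylenimine of about 750 kDa, which acts as a cushion even though I associate polycations with adhesion. Clean coverslips will get 8.6 mg/mL in saline for 30 minutes, followed by thorough rinsing, and will stay wet.

Support for this is limited to oocytes, and the submillisecond charging I need is not established. I will time di-8-ANEPPS responses at the contact on coated and plain glass, and watch for leak, before trusting any short pulse.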